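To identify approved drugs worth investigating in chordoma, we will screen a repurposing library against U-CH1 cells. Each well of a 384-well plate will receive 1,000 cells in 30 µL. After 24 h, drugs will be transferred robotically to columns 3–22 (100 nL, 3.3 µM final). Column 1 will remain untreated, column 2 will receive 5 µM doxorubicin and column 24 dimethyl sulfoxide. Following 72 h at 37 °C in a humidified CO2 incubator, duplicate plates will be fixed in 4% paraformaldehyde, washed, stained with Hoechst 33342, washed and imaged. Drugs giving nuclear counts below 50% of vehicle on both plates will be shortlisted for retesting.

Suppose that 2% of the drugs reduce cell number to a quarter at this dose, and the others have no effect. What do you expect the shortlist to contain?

An active drug should give 25% of the vehicle count and an inactive one 100%, so either needs a twofold distortion to cross the threshold.

Position is the most plausible source, because the vehicle wells lie on the plate edge and the same bias could recur on both plates. Evaporation or uneven washing would have to halve the column 24 counts relative to the interior to hide true hits. In a humidified incubator over four days, a rough expectation is nearer 10–20%. With vehicle counts depressed by 20%, active drugs would read about 31% and inactive drugs 125%, leaving both correctly classified. Inactive drugs in the outer rows would likewise remain well above 50%.

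U-CH1 cells grow slowly, so a purely cytostatic drug could be missed in 72 hours. That limits what the screen can discover generally, but the supposed drugs already reduce cell number to a quarter. With roughly hundreds of nuclei in affected wells and a thousand or more in the others, ordinary seeding and washing variation should rarely bridge the gap on both plates.

The shortlist should therefore contain essentially all of the active 2%, with few or no inactive drugs. That is about six or seven compounds per 320 screened, each reading near a quarter to a third of vehicle and likely to confirm on retesting.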